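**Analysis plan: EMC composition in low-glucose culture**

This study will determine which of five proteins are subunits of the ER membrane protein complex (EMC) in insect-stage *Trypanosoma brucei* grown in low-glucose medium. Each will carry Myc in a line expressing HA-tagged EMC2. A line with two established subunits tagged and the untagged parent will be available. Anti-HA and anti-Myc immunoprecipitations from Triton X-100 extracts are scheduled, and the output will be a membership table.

**Rationale.** Genuine subunits of this EMC often co-precipitate in a single direction, so a table restricted to reciprocal pairs would omit members. Native electrophoresis, which resolves assembled complexes, will be the leading assay.

**Preparation.** Crude membranes will be solubilized in 1.5% digitonin and separated on 4–12% gels. Parental samples will be probed with each antibody and shared bands disregarded, because anti-HA background can resemble a complex.

**Calibration.** Because findings vary among laboratories, we will first divide one extract of the established pair between a native blot and both immunoprecipitations. We will load 1% of input, 3–10% of eluate to confirm capture, and the balance to detect the partner. Specificity controls will comprise a precipitation without tagged bait and a blot for an unrelated protein.

Co-migration with one-way recovery will confirm that reciprocity is unnecessary. Two-way recovery will trigger depletion testing of one-way candidates. If the complex breaks up even under mild conditions, native gels will not be used for assignments.

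**Candidates.** Each will run beside EMC2. A missing band will prompt a descending detergent series before any retagging, exclusion or downgrading, since a sharp EMC2 band does not show that every subunit survived extraction.

**Depletion.** For uncertain cases, we will remove an established subunit and examine the candidate on native and denaturing blots. Disappearance of its native band with persistence of the protein will support membership. Reduced abundance will carry little weight, since non-subunits also decrease. An unchanged band will not exclude it, since some subunits are dispensable for assembly.

**Classification.** Clean reciprocal recovery will establish an interaction. Co-migration alone will be entered as provisional, and co-precipitation alone as association once the detergent series is complete. Reproducible co-migration with specific recovery in either direction will be entered as membership.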